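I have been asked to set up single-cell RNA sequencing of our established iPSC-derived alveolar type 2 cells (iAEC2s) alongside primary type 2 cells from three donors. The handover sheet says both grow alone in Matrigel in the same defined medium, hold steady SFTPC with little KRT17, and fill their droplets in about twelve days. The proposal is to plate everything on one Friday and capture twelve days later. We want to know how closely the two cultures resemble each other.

An alveolar cell's transcriptome reflects its culture partners as well as its origin. That would worry me if our primary cells needed MRC5 fibroblasts, as they do in CK+DCI medium. Sharing those feeders can lower SFTPC in iAEC2s and turn some KRT17-positive within a week, understating the resemblance. But ours both grow alone and keep their identity in one medium, so there is no feeder effect to avoid. They also reach confluence together, leaving nothing to stagger. I will plate both on Friday under identical conditions and capture on day twelve.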